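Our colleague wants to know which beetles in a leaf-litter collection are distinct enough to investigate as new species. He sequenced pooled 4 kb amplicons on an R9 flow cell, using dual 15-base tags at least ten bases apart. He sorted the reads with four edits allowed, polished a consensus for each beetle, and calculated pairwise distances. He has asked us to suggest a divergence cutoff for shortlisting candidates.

Noisy Nanopore reads can match another specimen's tags even when the tags are well separated. Four edits satisfies 2k + 1 ≤ d for a spacing of ten, but that rule assumes the real tag was found and has no more than four errors. Real reads break both assumptions, and indels can narrow the spacing.

The resulting mixtures can survive polishing and push average consensus error from tenths of a percent to a couple of percent. That could make an ordinary beetle look new, so he should rebuild the sequences before choosing any cutoff.

1. Sort the reads again, requiring both tags with at most two edits each. This is the change that matters most. Give primers their own tolerance, and accept that over half the assigned reads may go.
2. Remove poor-quality and wrong-length reads, then count. Each beetle needs at least 30, and further runs should aim for 100 or more.
3. Retry beetles under 30 at three edits. Resequence those that remain short.
4. Cluster each beetle's reads or search them against local references. Other beetles from the pool suggest crossover. Fungi, mites and gut contents can carry the correct tags, so tighter matching will leave them in place.
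5. Build and polish new consensuses. Where a well-covered sequence differs from its earlier version, distrust the earlier one.
6. Compare several with independent references, both counting and ignoring indels. Roughly 0.1–0.2% error is a reasonable expectation.
7. Rebuild those sequences from repeated random subsets of different sizes, and sequence more if error is still declining at the working depth.

The size of the penalty rests on little evidence, and some beetles may be unaffected. He should therefore run several tolerances and stay below any jump in the proportion of wrong taxa or unused tag pairs. Then he can recalculate the distances and consider a shortlist.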